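A test that needs two things to happen will overlook cases where only the one you care about does.

BioID finds a protein's neighbours by enzymatically attaching biotin to them. A neighbour that takes up biotin badly, possibly through having few reachable lysines, can be scored as absent although it sits beside the enzyme.

Isotope tracing credits a precursor only when its label reaches the product. In mice lacking the usual pathway, nicotinic acid can boost the coenzyme NAD+ without handing over its label, probably because its ring is replaced en route.

**Apply it**

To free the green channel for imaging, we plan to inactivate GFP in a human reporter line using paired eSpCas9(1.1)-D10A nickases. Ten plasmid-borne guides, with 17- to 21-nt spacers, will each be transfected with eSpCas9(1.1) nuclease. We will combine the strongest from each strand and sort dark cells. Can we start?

The audition asks for more than the final task, so match the parts:

| Test | Wanted | Also required |
|---|---|---|
| BioID | Proximity | Accepting biotin |
| Tracing | More NAD+ | Retaining label |
| Guide screen | Nicking in a pair | Cutting both strands alone |

Useful guides will tend to be underrated, although the molecular reason remains unsettled.

Change the screen first. A feeble nuclease guide, even an extended or truncated one, can pair well, so keep all ten. Transfect the nickase with every opposite-strand, PAM-out pair within about 100 bp, in triplicate, including single-guide and non-targeting controls. Rank day-10 GFP loss after correcting for background and transfection, then repeat the leaders and sort from the best.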